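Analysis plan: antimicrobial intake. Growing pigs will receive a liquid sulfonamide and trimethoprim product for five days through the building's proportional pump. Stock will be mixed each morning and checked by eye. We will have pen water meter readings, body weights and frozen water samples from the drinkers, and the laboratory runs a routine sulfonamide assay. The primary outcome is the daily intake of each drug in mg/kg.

Both drugs will be assayed in samples from several drinkers across each day. For each drug, daily intake will be concentration (mg/L) times water consumed (L/kg), summed over the sampling intervals.

We will not derive trimethoprim from the labelled ratio. Being poorly soluble, it can arrive at roughly a twentieth of target while the sulfonamide arrives almost in full, even from fresh, uniform-looking stock containing organic diluent. Evidence across systems is limited, so no correction factor will be applied. Any unassayed ingredient will be reported as "not determined".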